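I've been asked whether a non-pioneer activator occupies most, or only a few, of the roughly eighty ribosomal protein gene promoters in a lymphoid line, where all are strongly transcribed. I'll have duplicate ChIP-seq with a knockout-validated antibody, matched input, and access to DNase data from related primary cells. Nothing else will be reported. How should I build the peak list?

Cross-reactivity comes to mind first, but the knockout validation covers that.

I would be reading significance as occupancy, and significant calls don't always hold up. For factors like this, a quarter or more can lie in closed chromatin, mostly far from genes, and largely fail validation for no known reason. They inflate any tally of enhancers or their targets.

My genome-wide list may well contain such peaks, but they won't enter this count. I'm scoring a fixed set of highly active promoters, which are open, and my denominator is the number of genes. Thousands of doubtful distal peaks would leave that fraction where it was.

I'll call peaks against input at 1% FDR, do the usual artifact and replicate checks, and count the promoters with a peak centred within 500 bp of the start site.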